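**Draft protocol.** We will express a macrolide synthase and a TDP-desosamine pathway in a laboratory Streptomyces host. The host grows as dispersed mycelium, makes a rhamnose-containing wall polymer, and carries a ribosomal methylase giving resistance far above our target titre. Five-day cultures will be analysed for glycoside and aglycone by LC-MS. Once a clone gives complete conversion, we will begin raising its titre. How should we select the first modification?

**Comments.** Self-inhibition by the antibiotic is the usual concern, but the methylase deals with that. Less conspicuous is that an imported route and a native one probably branch from one metabolite. When demand grows and supply doesn't, the weaker branch underperforms. Likewise, an added cystine transporter tends to do less in cultured cells than its abundance suggests, probably because other transporters occupy a partner it needs.

Here, wall synthesis may draw TDP-4-keto-6-deoxy-D-glucose away from desosamine, and the draft could overlook the loss. In E. coli, adding desosamine genes can collapse polyketide output with no aglycone accumulating, by an unknown mechanism. Deleting competing sugar pathways there can raise titre more than tenfold despite complete conversion. Whether Streptomyces behaves this way needs checking, as follows.

1. Build a matched strain carrying the synthase without the sugar genes, and grow both in biological triplicate.
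2. Calibrate the two compounds separately and verify their extraction recovery.
3. Divide the producer's molar glycoside plus aglycone by the control's molar aglycone.
4. If the ratio is far below one, work on sugar supply first. Search the genome for consumers of the precursor, starting with rmlC homologues.
5. Inactivate those that are dispensable, keep the equivalents of rmlA and rmlB, and judge each mutant by absolute glycoside titre.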